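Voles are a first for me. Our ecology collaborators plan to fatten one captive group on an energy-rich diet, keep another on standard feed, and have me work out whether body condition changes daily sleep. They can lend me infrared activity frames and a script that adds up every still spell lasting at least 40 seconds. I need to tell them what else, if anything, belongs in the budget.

The big item is EEG/EMG. The script's rule is validated in healthy lean mice, but in male mice fattened on a high-fat diet it misses the one to two additional hours of daily sleep seen by EEG. It does so even while the beams register reduced activity. Whether voles behave likewise is unsettled, so I'll treat the script's sleep totals as unvalidated. If they came out alike, I couldn't say that fattening leaves sleep unchanged.

Editing the script is no dependable shortcut, since 20, 30 and 50 seconds also fail in those mice. I need brain and muscle signals to tell a sleeping vole from one sitting quietly.

The frames are still worth borrowing. I'll give the animals a week to settle into individual cages, take three days of 10-second counts, and summarize locomotion for each two hours, each light and dark phase, and each day.

I'll ask for EEG/EMG implants and recording time for both feeding groups, housed alike, and base the sleep comparison on those.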